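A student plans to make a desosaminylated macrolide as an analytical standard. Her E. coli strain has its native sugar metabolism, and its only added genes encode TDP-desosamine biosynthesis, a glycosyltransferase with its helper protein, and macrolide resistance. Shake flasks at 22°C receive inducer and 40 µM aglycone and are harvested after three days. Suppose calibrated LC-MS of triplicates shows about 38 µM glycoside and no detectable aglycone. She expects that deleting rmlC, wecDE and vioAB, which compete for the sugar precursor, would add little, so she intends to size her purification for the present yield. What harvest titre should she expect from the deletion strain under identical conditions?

The mass balance sets the limit here. Each glycoside needs one aglycone, and the strain has no genes for making its own, so a 40 µM feed can give at most 40 µM product. She already has about 38 µM, or 95%, with no starting material detectable. The remaining 2 µM could easily be calibration error, adsorption or a minor side product.

Could competition for the sugar precursor be hiding in that figure? Native pathways make other TDP sugars, and a permissive transferase can sometimes attach them. But desosamine adds 157 mass units, whereas rhamnose, for example, adds 146, so calibrated LC-MS of the intended product should distinguish them. Even if all the missing material were wrongly glycosylated, recovering it would add only about 5%.

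The deletions may well increase the supply of TDP-desosamine and finish the conversion sooner. That would matter with a larger feed or an earlier harvest, but at three days the present strain has already run out of acceptor. In the other direction, deleting wecDE disrupts enterobacterial common antigen synthesis and can stress the envelope. Still, the strain carries macrolide resistance, and tens of micromolar sugar over three days is a small metabolic demand, so a modest growth penalty is unlikely to change the endpoint much.

She should expect about 38 µM again, with a ceiling of 40 µM and any gain probably lost in replicate scatter. I'm very sure of the ceiling and fairly sure the titre would hold. Sizing the purification for the present yield is the right call.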